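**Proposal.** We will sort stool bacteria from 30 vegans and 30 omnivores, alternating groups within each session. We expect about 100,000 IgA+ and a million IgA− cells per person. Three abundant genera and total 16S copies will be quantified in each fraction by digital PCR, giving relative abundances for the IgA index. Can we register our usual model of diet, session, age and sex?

**Review.** Sorter drift would be the obvious objection, but alternating the groups answers it.

I paused over a score built from two unequally sized samples. When an incidental quantity feeds a score, groups that differ in it can seem to differ biologically. With sequenced fractions, the IgA index can track the gap in raw read depth even after equal rarefaction, so that gap has to be recorded, tested and modelled, or it might be mistaken for diet.

That problem requires sequencing libraries, however, and this proposal has none. Digital PCR supplies the abundances, with no reads to denoise or rarefy, and abundant genera will be well represented even in the smaller fraction. There is no read-depth imbalance to enter as a covariate. Register the model as written.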